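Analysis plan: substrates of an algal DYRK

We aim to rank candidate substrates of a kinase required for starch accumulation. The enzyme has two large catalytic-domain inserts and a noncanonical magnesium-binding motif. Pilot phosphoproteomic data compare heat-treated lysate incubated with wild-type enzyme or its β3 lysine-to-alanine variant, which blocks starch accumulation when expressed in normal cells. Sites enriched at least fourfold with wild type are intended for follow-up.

Ranking will wait until the reference enzyme is validated. Limited evidence shows that divergent DYRK lysine mutants can remain half active despite dominant negativity. That would hold enrichment near twofold, so true substrates would miss our cutoff.

We will assay equal amounts of wild type and lysine, activation-loop and catalytic-aspartate mutants under linear conditions, including a mock purification. Activity will be reported as 100 × (mutant − mock) / (wild type − mock). A well-behaved mutant near background will become the reference, whatever its phenotype. If the lysine variant retains substantial activity, we will repeat the screen.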